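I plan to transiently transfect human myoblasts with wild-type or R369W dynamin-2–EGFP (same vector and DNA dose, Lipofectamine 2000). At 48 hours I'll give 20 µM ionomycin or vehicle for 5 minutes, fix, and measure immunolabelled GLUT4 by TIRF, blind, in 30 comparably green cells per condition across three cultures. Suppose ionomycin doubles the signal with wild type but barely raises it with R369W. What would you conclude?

Let's follow a myoblast through this. For two days it makes tagged dynamin alongside its own. Could the mutant cell simply carry more? Each EGFP reports one dynamin, and we are comparing similarly green cells, so any remaining dose difference should be far too small to erase a doubling.

Then ionomycin arrives. Calcium rises within seconds, and over the next few minutes actin remodels and GLUT4 vesicles move outward and fuse. At 20 µM the cell may also begin to bleb or retract from the glass, which matters in TIRF. But we fix at five minutes, and the wild-type cells show that a response survives this treatment. Mutant cells would have to lift selectively, enough to halve their signal, which is unlikely if their footprints remain intact.

Could the mutant cell already have accumulated GLUT4 at its surface during those two days? It would need roughly twice the wild-type resting signal to have no room left, and our vehicle cells will show that directly.

With similar baselines, we conclude that R369W impairs calcium-triggered GLUT4 recruitment to the plasma membrane region relative to wild-type dynamin-2. This fits defective delivery, although TIRF alone does not separate docking, fusion and retrieval.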